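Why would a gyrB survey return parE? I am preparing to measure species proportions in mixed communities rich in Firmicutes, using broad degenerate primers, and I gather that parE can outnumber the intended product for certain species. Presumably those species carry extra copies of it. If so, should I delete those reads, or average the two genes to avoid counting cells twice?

In Firmicutes, parE is similar enough to gyrB that these primers amplify both. Extra copies are an unlikely explanation for its dominance, since each gene normally occurs once per genome. Differences in how well the primers bind may account for the variation among species, though that is my conjecture.

Deleting parE costs some species most of their reads and others none, tilting the profile towards the latter. Averaging assumes that two genes give twice the signal, which you cannot take for granted.

Assign reads to a reference containing both genes, and find parE / (gyrB + parE) per species. If it is tiny everywhere, count gyrB. If not, divide each species' full two-gene count by all reads of both genes in that sample.

Then hold this profile and the gyrB-only one against a defined mixture, since either might come closer. Some parE-rich taxa remain underestimated, so distrust any that are still severalfold out. Recheck whenever primers, PCR conditions or communities change. For your survey, use the full sums unless they match the mixture more poorly.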